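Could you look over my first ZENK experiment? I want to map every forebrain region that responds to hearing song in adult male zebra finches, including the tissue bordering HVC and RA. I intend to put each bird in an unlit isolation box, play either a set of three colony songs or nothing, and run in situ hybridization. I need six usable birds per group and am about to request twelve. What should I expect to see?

Expect induction in NCM, the caudal mesopallium and fields L1 and L3. You may also see it beside HVC and RA, but song can set birds hopping in total darkness, and hopping induces ZENK there, around the anterior song nuclei, and in somatosensory areas and the cerebellum. Your design would credit all of that to hearing. Build the map from birds that listen without moving.

1. Before requesting animals, film about eight birds under infrared during matched 30-minute periods of silence and your songs. Count movements blind to condition.

2. If playback changes movement and a fraction p stay still, allow about n/p birds to retain n. With half staying still, six listeners means starting with twelve. Half or more can hop, but that comes from a passing observation in one setup, so use your own figure. If movement is equal in both periods, match or adjust for it.

3. Write down a stillness cutoff for both groups. No standard value exists.

4. During normal waking hours, settle each bird in darkness for 2–3 hours. Give 30 minutes of song or silence with the lights still off, filming every bird.

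5. Score the films before you look at sections. If both groups are equally awake, silent and still, keep everyone.

6. Otherwise, compare ZENK mRNA in awake, still listeners with that in still controls, and analyze the movers separately. Expect the auditory induction to remain, with no detectable increase in most movement areas. Mention in your report that this may select less responsive birds.

7. Do not save birds by masking movement areas instead. Parts of the posterior lateral nidopallium and adjacent ventral mesopallium respond to hearing as well.

Put a region on your map when still listeners exceed still controls. If the borders of HVC and RA light up only in movers, run a movement-only group before saying what they do.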